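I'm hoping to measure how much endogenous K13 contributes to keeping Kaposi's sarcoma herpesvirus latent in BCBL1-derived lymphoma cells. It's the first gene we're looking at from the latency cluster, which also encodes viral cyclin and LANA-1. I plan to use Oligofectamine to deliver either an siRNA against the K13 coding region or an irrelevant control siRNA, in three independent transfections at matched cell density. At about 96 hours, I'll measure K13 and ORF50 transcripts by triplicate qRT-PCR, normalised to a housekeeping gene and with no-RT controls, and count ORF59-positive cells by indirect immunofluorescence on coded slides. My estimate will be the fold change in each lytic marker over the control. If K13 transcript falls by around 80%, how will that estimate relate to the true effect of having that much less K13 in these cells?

The fold change would seem to measure the effect of losing 80% of K13, provided the siRNA lowers nothing else. However, K13 is translated mainly from a message shared with viral cyclin, and its sequence also lies in the longer LANA-1 message. Cleavage destabilises the whole RNA, so cyclin should fall too, and LANA-1 may. Because LANA-1 represses ORF50, losing it would exaggerate K13's contribution, while cyclin loss could push either way. Neither your control nor a second K13 siRNA separates these effects.

Your estimate will therefore reflect knockdown of the shared transcripts. To isolate K13's share, blot for both neighbours and measure how much siRNA-resistant K13, expressed near endogenous levels, reverses the change.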